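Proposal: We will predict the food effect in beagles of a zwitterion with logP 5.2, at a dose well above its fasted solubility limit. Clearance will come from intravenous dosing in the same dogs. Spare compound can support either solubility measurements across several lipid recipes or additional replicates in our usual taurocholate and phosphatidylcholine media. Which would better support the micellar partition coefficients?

Review: Uncertain clearance often undermines animal models, but the intravenous arm takes care of it. More troubling is the reliance on a stripped-down imitation of a biological fluid. Replication reduces scatter, yet every replicate shares whatever bias the omitted components cause.

Canine intestinal fluid contains fatty acids that your usual media lack. If those reduce solubilisation, you would overestimate fasted exposure and underestimate the gain from feeding. For dogs this remains a suspicion.

In human-type media, however, oleic acid can halve such a compound's fasted solubility and push fed solubility up or down according to pH. Choose the lipid recipes. Test each medium with and without oleic acid and cholesterol, borrowing the human amounts as a starting point: 0.53 and 0.027 mg/mL fasted, and 6.5 and 0.72 mg/mL fed. Match pH and bile salt within each comparison. Fit the plain and enriched pairs independently, then see which better predicts exposure in fasted dogs.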